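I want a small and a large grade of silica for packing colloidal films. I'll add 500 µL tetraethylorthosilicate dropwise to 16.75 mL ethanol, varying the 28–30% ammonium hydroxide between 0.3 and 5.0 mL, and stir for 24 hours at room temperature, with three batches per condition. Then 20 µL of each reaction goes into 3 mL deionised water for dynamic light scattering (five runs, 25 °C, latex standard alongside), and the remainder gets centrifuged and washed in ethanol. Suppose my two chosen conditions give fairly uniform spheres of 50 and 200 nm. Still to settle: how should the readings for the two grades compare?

Dynamic light scattering responds to intensity fluctuations caused by diffusion, so it reports an intensity-weighted hydrodynamic diameter. The question is whether the spheres dominate that signal. Complete conversion of 500 µL of precursor gives about 135 mg of silica, or roughly 50 µg/mL after the 150-fold dilution. At that level, even the 50 nm grade should scatter tens of times more than water, leaving room for incomplete conversion. Ammonia and soluble silicate scatter negligibly, and the roughly 0.6% ethanol changes viscosity by only about 2%. Without particles, there would be a weak count rate and an erratic correlation curve rather than a repeatable peak.

Aggregates could disguise the small grade, since a few large objects can outshine many small ones. However, the ammonia carried over gives a pH of roughly 10 to 10.5 at low ionic strength, where silica is strongly negative and well dispersed. Sampling before centrifugation also avoids clumps formed in the pellet.

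That same alkaline water is undersaturated in silica, so the spheres can dissolve. To distort the comparison appreciably, they would have to lose several nanometres during measurement. At room temperature, such loss is more likely over hours to days than over a few minutes of runs. Fresh dilutions should therefore be reliable, and any dissolution would show as a falling count rate across the five runs.

The readings should differ about fourfold, with single peaks near or slightly above the true sizes, roughly 50–60 nm and 200–220 nm, and low polydispersity indices, probably around 0.1 or less. The large grade should diffuse about four times more slowly and have a correspondingly longer correlation decay. At similar silica mass it will also be much brighter, by roughly 15-fold in red-laser backscatter and more at smaller angles, which the attenuator can accommodate without affecting the size.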